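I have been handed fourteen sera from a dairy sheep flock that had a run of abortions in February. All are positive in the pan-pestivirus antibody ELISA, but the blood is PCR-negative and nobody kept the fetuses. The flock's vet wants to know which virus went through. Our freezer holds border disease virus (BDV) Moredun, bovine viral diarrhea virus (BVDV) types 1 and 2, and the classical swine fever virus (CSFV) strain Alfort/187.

Before booking plates, I should ask whether these stocks could recognize every candidate. They would probably miss a CSFV-related ovine pestivirus. Ewes infected with it can neutralize genotype 2 CSFV in the thousands, yet neutralize genotype 1 less well than BDV. Alfort/187 is genotype 1, so I would report border disease and see no reason to look further.

My first round therefore needs genotype 2, preferably both Diepholz and Catalonia01. I will also request a local BDV and, if obtainable, the ovine virus itself.

I will titrate everything in parallel to endpoint, keep each serum's highest titer per species, and divide the leader by the runner-up. A ratio of at least four, consistent across ewes, identifies the closest panel member. I can write "probable BDV" only if it also beats genotype 2.

If genotype 2 exceeds BDV and BVDV at least fourfold, I will suspect the ovine virus and ask the veterinary authority to exclude CSFV. The evidence for this pattern is thin, so I also want any future placentas saved for sequencing.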